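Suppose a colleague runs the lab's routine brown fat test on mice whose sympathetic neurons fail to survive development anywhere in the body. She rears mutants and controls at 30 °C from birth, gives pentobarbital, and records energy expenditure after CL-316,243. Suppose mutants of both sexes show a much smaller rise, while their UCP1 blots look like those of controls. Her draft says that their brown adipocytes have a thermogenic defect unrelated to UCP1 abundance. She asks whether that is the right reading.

The detail that matters is the use of pentobarbital in animals with body-wide sympathetic loss. Warm-reared Dbh-Cre Ntrk1 flox/flox mice, a model of this kind, can give a markedly blunted response in that assay while brown fat respiration and UCP1 are normal. Much of their deficit depends on anesthesia, and the reason remains open. Her result could therefore come from mice with healthy brown fat.

Her warm rearing is sound, since it separates the question from cold recruitment. The priority is to repeat the challenge without anesthesia. Each mouse should spend 90 minutes acclimating to its own metabolic cage at 33 °C before receiving saline and then 1 mg/kg CL. She should average the induced expenditure between minutes 40 and 180 after saline and look over the entire trace, as an early window magnifies a simple delay. The analysis should be an ANCOVA with genotype, sex and body weight, with genotypes compared within each sex. Movement and handling will add noise. Most of the gap can disappear, though some may remain in males.

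If she wants to draw a conclusion from the original assay, both genotypes need testing in both states. She should balance the order, include a washout, and match dosing, handling, temperature and early and late windows. A gap that grows under anesthesia would tell her to rely on awake data. One that varies only with the window would suggest altered response speed.

She also needs a direct tissue test, because any whole-animal response depends on drug, oxygen and fuel reaching the fat. After digestion in 2 mg/mL type 1 collagenase, she can record basal respiration and then add 1.25 µM CL, 1 µM oligomycin and 10 µM FCCP in turn. Genotypes should run in parallel, with a repeat in swapped chambers. Depot weights should accompany her thermogenic protein measurements, since basal-normalized rates do not describe the whole depot.

For now, she should write only that the CL response is reduced under pentobarbital, and leave out the adipocyte claim unless isolated cells also respond poorly.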